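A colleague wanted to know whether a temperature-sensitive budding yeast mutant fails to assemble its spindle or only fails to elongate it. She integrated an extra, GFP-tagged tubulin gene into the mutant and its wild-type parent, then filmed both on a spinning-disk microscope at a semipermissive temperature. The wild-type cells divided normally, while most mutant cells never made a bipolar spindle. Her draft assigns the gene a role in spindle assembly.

Putting the same marker in both strains is standard practice, but it assumes that the marker affects both equally. Healthy cells may tolerate tagged tubulin that pushes a weakened spindle past its limit. A mutant that merely elongates poorly could then appear unable to assemble a spindle. These movies cannot tell us whether that happened.

She should grow four strains together at the imaging temperature: wild type and mutant, each with and without GFP-tubulin, preferably from one cross. After synchronizing them, she should fix a time course and stain all four with an anti-tubulin antibody, so that scoring does not depend on GFP. The useful measures are spindle length and the fraction of cells with bipolar spindles.

The untagged mutant defines the defect. If the mutation has a larger effect in tagged cells, the construct or its background is a modifier, and the draft describes a combined phenotype. If both mutant strains are equally affected, at a temperature where they could still get worse, the movies are reasonable to use.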